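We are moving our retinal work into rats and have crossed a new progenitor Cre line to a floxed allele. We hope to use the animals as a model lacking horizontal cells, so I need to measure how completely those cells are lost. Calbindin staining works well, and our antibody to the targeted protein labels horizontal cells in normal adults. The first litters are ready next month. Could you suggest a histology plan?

Most people would start with dorsoventral sections through the optic nerve head and average the counts. That works if Cre acts evenly. In mice, however, Rx-cre can delete fully on the nasal side and incompletely elsewhere, so that plane samples cells with an intact gene. This is a qualitative observation from one colony, and you should not assume the same geography for your driver. You need your own map.

Begin by marking each eye while it is still in the orbit and recording left or right. Stain oriented wholemounts for the targeted protein, backed by a Cre reporter if possible. Outline the deleted territory using the reporter or other cells that normally express the protein, because missing horizontal cells cannot themselves define it.

Next, choose a plane that crosses both the best-deleted territory and the optic nerve head. This decision matters most. If that territory is nasal, cut nasotemporally. Compare it with the same region and eccentricity in controls, and report mosaic regions separately. For a cell-autonomous effect, measured loss is approximately true loss multiplied by the recombined fraction, so tissue with two-thirds recombination can show only about a two-thirds loss. Should deletion be even, simply match the plane between animals.

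Flatten the fellow eye for totals. Sample one central and one peripheral field in each quadrant, then multiply average density by retinal area. Fields near 0.045 mm² suit common amacrine types in mice, so check that they hold enough rat horizontal cells and enlarge them if necessary. Count very sparse cells over the whole retina, and preserve the quadrant figures.

Calbindin also labels other retinal neurons, so score only horizontal cells beside the outer plexiform layer and verify the loss with an independent marker. Look for secondary losses of other types in all quadrants.

Finish by co-staining residual horizontal cells for the targeted protein. Labeled cells mean your driver missed them, while unlabeled cells mean the type can survive without it.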